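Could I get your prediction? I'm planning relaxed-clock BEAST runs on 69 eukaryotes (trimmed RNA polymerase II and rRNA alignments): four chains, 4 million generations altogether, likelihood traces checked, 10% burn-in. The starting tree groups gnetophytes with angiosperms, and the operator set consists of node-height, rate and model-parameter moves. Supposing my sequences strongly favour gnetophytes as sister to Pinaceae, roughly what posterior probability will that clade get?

A clade's posterior probability is estimated as the fraction of sampled trees containing it, so the first question is whether the chains can reach a tree joining gnetophytes to Pinaceae. Slow mixing could hold them near the starting tree, and about one million generations per chain is short for 69 taxa. Ordinarily, though, strong sequence support would favour accepting the necessary rearrangements once they were proposed.

Here they are never proposed. Node-height moves change divergence times, rate moves change branch rates, and model-parameter moves change quantities such as substitution frequencies. None changes the branching order. With the operators as listed, every sampled tree keeps the starting topology, however long the run and however strong the conflicting signal.

The planned checks would not expose this. Likelihood traces can level off as the continuous parameters settle on the fixed tree, and all four chains can agree because they share that tree. Discarding 10% as burn-in changes nothing about the topology.

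The gnetophyte–Pinaceae clade will therefore receive a posterior probability of 0, while gnetophytes plus angiosperms, like every other starting clade, will receive 1.0. Neither value measures support from the sequences. Testing the relationship requires adding topology operators, such as narrow and wide exchange, subtree slide and Wilson–Balding, and ensuring that no monophyly constraint excludes the clade. Longer chains from different starting trees should then be compared for agreement in clade frequencies. Under the supposed strong signal, support should approach 1.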